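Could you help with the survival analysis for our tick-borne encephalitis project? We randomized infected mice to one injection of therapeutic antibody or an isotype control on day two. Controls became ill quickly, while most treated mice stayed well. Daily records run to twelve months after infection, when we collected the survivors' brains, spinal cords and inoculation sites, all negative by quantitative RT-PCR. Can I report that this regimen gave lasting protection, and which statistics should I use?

Yes, and standard survival analysis will do. Claims of lasting protection go wrong when observation stops soon after the controls die. A single dose may just defer illness, with virus returning two to three weeks after treatment and deaths sometimes coming beyond two months. This is not seen uniformly across labs, so look at your own event dates to see whether it occurred.

Your records cover a full year, however. Deaths in that period are already counted, and the tissue results support your reading. You need no further follow-up.

Plot Kaplan–Meier curves from the day of infection, counting humane euthanasia as an event and censoring healthy survivors at scheduled collection. Compare the arms with a log-rank test. Report twelve-month survival with confidence intervals and numbers at risk, so readers can judge the precision, and give the PCR detection limit.

You can then describe the survivors as durably protected, with no viral RNA detected in the sampled tissues. Tie that statement to the dose and day-two timing you tested.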